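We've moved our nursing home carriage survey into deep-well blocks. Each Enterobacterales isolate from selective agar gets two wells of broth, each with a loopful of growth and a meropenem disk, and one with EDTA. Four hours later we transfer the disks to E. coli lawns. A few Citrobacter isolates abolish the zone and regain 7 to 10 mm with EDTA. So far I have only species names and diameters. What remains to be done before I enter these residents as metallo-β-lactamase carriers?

You still need independent evidence of enzyme class. Your wells contain hundreds of times the cell density of an MIC test, so a weak chromosomal serine enzyme can exhaust a disk. EDTA with meropenem may also suppress susceptible cells, imitating inhibition of a metallo-β-lactamase (MBL). Step 3 matters most.

1. Record the zones as positive, with carbapenemase and class unconfirmed. Ask the homes to maintain interim precautions.
2. Get carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with an MBL gene confirms your reading. Susceptibility with negative PCR only suggests an overcall, because IMP-27 producers can look similar.
3. Before clearing anyone, complete inhibitor testing or sequencing. Repeat your assay with imipenem and imipenem-relebactam disks, carrying known serine and MBL controls through every test. A zone rescued by relebactam supports a serine enzyme.
4. Take growth out of the EDTA comparison. Incubate a 10 µL loopful and a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks. See which control your isolate resembles. The 5 mm rule does not apply, since this much EDTA probably inhibits the indicator.
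5. Set EDTA and meropenem disks close together on a lawn of each isolate. Lack of synergy counts against an MBL.
6. Rerun the inactivation assay on twofold inoculum dilutions, and measure MICs from 5 × 10^5 to 10^8 CFU/mL. Activity that disappears within a few dilutions supports an inoculum effect, though real carbapenemases can show one too.
7. Sequence whatever remains unresolved. Look for GES, IMI and IMP variants, remembering that Xpert Carba-R misses IMP-27. Examine read depth for amplification of the chromosomal β-lactamase gene.

These follow-up tests have no validated zone cutoffs, and the proposed mechanism is inferred from little evidence, so rely on your controls. Citrobacter can acquire real MBLs, and the species name alone clears nobody.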